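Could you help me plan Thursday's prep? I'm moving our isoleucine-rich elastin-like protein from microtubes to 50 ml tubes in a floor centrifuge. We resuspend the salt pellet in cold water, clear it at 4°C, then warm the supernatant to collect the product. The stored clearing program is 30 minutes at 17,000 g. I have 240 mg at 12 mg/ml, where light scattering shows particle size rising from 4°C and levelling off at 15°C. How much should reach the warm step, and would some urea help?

Expect roughly 155 mg with that program, or 190 mg with a brief spin. At 4°C your protein has only begun to aggregate, so most stays in the supernatant, but longer runs probably sediment more of the early aggregates. These estimates assume 65% and 80% recovery, which rest on one construct and need checking in your rotor.

1. Spin equal portions at 4°C for 2, 5, 10 and 30 minutes. Keep acceleration and braking the same, and take each sample's temperature afterward.
2. Measure the product band in both fractions by gel densitometry, correcting for dilution and volume.
3. Calculate loss = pellet product ÷ total product. The full batch should deliver 240 mg × (1 − loss).
4. Replace the stored time with the shortest that removes contaminants. Large tubes may need more than 2 minutes.
5. Leave the supernatant at room temperature for 30 minutes, make sure it has warmed through, and spin for 20 minutes at 25°C.

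Hold off on urea. At 4 M it can raise the transition beyond 50°C, leaving your warm spin with nothing to collect.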